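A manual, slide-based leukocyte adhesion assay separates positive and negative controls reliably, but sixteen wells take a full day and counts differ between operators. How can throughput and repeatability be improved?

Move the assay to a 96-well plate with fluorescently labeled leukocytes, which removes manual counting and should fit a full plate into about three hours.

1. Prepare your existing coating or monolayer in black, clear-bottom plates, filling the outer wells with buffer.
2. Label leukocytes with 2 µM calcein AM for 30 minutes at 37°C, then wash twice.
3. Add about 100,000 cells per well, with four replicates, and keep your current adhesion time.
4. Read total fluorescence at about 485 nm excitation and 520 nm emission.
5. Wash two or three times with warm buffer containing calcium and magnesium. Washing is now the main source of variation, so use a multichannel pipette at a fixed speed and position.
6. Read again in the same volume, subtract leukocyte-free blanks, and calculate the percentage remaining.

Include both controls on every plate and check linearity with a cell dilution series. Before switching, have both operators run the old and new methods on the same cell preparation on three days.

If cells are scarce, or you need morphology, keep the slides, photograph preset fields and count them with one fixed Fiji or CellProfiler routine. Having both operators count the same images is also a useful check: disagreement points to scoring rules, while agreement points to field selection or washing.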